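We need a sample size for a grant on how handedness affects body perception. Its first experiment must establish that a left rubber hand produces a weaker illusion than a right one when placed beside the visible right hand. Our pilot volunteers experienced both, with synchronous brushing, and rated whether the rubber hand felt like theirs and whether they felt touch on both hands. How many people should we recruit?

These ratings arise from two separable experiences. Synchronous brushing can make touch seem present on both visible hands whichever model is used, whereas ownership also depends on anatomical fit.

Let O and T be each person's matching minus wrong-sided differences in ownership and dual touch. O has a positive mean, m, while T has a mean near zero but still varies. Averaging them halves the signal to m/2 and gives a standard deviation of √[var(O) + var(T) + 2cov(O,T)]/2.

If O and T are independent and share a standard deviation s, the standardized effect therefore falls from m/s to m/(s√2). Pooling would roughly double the recruitment needed.

So plan a paired t-test on ownership alone. Calculate dz = mean(O)/SD(O) from the pilot, then use n ≈ 7.85/dz² + 2 for 80% power at a two-sided 5% level. An effect around 0.6 needs about 25 people, though an uncertain pilot estimate warrants more. Evidence that touch is unaffected by side is thin, so inspect T and its confidence interval too.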